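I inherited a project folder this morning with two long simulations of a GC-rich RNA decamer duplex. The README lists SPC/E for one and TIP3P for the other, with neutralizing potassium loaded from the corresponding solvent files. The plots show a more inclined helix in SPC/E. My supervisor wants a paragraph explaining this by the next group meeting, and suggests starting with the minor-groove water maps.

Those maps can't identify the cause, because loading another solvent file also replaced the potassium. Equal ion numbers needn't mean equal binding. The SPC/E potassium usually sits more in the major groove and against phosphates, so it is my leading suspect.

I need two diagnostic runs with the ion sets exchanged, and the same box and ion count throughout. I'll average inclination over the middle six pairs and use repeats to gauge noise.

Writing water first and ions second, with S for SPC/E and T for TIP3P, my ion effect is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Water gets whatever remains of I(S,S) − I(T,T). If the exchanges disagree beyond noise, I'll report an interaction.

I'll also tally potassium by nearest RNA atom, cutting at the distance minima near 3.5 and 6.3 Å. Do contacts and inclination both travel with the ion set? That is my check, since the prior evidence is slim.

If the jobs aren't done by the meeting, my paragraph will call ion parameters the likely main cause and allow that water contributes.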